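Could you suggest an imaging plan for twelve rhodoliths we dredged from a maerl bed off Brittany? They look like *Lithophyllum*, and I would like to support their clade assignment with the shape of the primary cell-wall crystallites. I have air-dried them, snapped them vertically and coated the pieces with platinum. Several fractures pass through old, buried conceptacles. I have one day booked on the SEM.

Most people would image the plentiful perithallus, but its crystallites often look ragged or granular, so a specimen with rhomboidal plates can be misclassified. The epithallus usually has the same drawback.

Spend your day on the hypothallus, either the basal layer or the prostrate cells growing over those buried conceptacles. Where adjacent filaments meet, view the outermost wall layer face-on and look for regular rhomboids about 0.3–0.4 µm across in several cells. Results vary between labs, so first check this by imaging both hypothallus and perithallus in a sequenced specimen.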